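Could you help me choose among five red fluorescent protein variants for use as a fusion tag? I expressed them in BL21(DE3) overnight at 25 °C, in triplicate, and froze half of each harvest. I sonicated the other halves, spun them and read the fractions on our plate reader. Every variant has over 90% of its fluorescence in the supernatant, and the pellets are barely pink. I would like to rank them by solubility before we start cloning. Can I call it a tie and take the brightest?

A fluorescent protein can fold and shine while aggregated, and sonication can move that material into the supernatant, probably as particles too small to pellet. Your apparent tie could therefore hide real differences. Record it as "extractable by sonication, solubility undetermined," and rank the variants by mild detergent extraction.

1. Weigh your frozen pellets. Include mEGFP as a soluble control, an empty vector and ideally a known aggregator, all matched for growth temperature, maturation time and freezing history.
2. Add 4 mL of B-PER per gram of wet cells. Vortex gently until uniform, avoiding bubbles.
3. Rock for 15 minutes at room temperature. **Do not sonicate.** If viscosity is troublesome, add nuclease to every tube.
4. Save some total lysate and spin the remainder above 20,000 × g for 10 minutes.
5. Collect the supernatant and resuspend the pellet to the same volume in B-PER.
6. Read supernatant (S) and pellet (P) fluorescence, subtracting the empty-vector background and diluting into the linear range. Confirm that S + P roughly matches the total.
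7. Rank by S/(S + P), treating gaps smaller than the variation among your triplicates as ties.
8. Compare the fractions by SDS-PAGE, since fluorescence misses dark, misfolded protein.

Unbroken cells also color the pellet, so if mEGFP extracts poorly, improve lysis for all samples, for example with a freeze-thaw cycle.

The preference for detergent rests on bench experience, the size of the bias is unknown, and other labs' results are mixed. Check it by splitting a few cultures and lysing them both ways. If mEGFP extracts fully either way but a variant needs sonication, suspect aggregation.

Good extraction does not prove that a tag is monomeric. Take your finalists through size-exclusion chromatography, ideally with light scattering, then the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells.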